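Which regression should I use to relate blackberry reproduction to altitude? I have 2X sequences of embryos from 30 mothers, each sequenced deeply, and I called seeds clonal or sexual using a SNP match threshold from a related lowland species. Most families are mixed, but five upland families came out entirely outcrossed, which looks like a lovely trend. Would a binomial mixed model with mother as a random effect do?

That model is suitable, but verify those five families first. Some genotypes mismatch their own DNA at low coverage enough to mimic outcrossing, even with identical ploidy and chemistry, and this could create your whole trend.

Sequence one to three fresh libraries per mother at 2X and score them like embryos. Downsampling misses library variation. Plot scores by mother, and give low-scoring groups their own fifth-percentile cutoffs. Embryos scoring like their mother's replicates show no evidence of a father. Leave the five families unclassified until then, and check them by seed flow cytometry before fitting altitude.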